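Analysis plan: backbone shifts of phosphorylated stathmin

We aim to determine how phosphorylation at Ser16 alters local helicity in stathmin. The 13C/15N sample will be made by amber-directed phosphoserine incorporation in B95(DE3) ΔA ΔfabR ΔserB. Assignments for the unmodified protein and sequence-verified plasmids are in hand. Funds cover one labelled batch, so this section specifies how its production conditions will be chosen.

The deciding measure will be the Phos-tag shifted fraction, shifted/(shifted + unshifted), with unmodified stathmin as the control. Yield is secondary because this RF1-free host can misread amber codons, leaving up to 90% of a plentiful high-density preparation without phosphoserine.

Cultures will therefore be seeded 1:100 directly into Celtone complete and induced at OD600 0.6–0.8 without concentration. We anticipate about 80–90% phosphorylation at 37°C. Since that is unverified for Ser16, unlabelled pilots will cover 25, 30 and 37°C. The labelled batch will use the most faithful condition that gives soluble protein.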